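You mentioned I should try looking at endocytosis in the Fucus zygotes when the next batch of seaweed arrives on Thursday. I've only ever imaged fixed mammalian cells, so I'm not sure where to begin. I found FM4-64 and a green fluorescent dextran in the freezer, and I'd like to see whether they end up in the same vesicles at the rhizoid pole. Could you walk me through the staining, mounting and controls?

Start with FM4-64 and treat the dextran as a trial, because the wall may exclude it. Check its size: 3 to 10 kDa gives you the best chance. You will image live, using seawater throughout.

Settle zygotes onto glass-bottomed dishes within an hour or two of fertilisation, and they will attach themselves. Keep them at about 15 °C, lit from one side. Rhizoids emerge on the shaded side after roughly 12 to 16 hours, so book Friday morning.

The dyes may cross the wall at different rates and so label different vesicles. To pause uptake while both diffuse in, chill for ten minutes, then load 1 mg/ml dextran and 5 µM FM4-64 together on ice. Start with 45 minutes, though Fucus may need longer. Rinse three times in ice-cold seawater, return to 15 °C and image in the dish over the next 40 minutes.

Use a confocal with a water-immersion objective and low 488 nm power. Collect 500 to 540 nm and 590 to 640 nm simultaneously, which avoids motion offsets and most chlorophyll fluorescence. Take short single-plane movies, since spots that travel together are your best evidence.

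Prepare unstained and single-dye dishes to check autofluorescence and bleed-through at identical settings. Check that internal spots appear only after warming, and compare uptake and growth with an unchilled dish stained for 15 to 20 minutes. Skip cells flooded with dye, as they are damaged. If the dextran stays outside, try the much smaller Alexa Fluor 488 hydrazide. Keep spare fronds damp, dark and at 4 °C, and you can try again the following week.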